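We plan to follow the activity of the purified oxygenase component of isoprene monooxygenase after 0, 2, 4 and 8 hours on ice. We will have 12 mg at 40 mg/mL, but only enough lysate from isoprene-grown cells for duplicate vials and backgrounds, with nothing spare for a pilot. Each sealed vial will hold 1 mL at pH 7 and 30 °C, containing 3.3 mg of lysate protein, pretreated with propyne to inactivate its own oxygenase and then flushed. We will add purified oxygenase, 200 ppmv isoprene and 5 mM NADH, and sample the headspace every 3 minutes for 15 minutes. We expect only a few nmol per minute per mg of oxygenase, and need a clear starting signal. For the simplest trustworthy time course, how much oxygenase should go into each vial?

Four times in duplicate make eight vials, so we could afford 12/8 = 1.5 mg each. With such a slow enzyme, using it all is tempting, but would the rate rise accordingly?

NADH at 5 mM is ample, flushing removes free propyne, and backgrounds cover leaks and residual activity. However, the oxygenase needs reductase, ferredoxin and coupling protein, all supplied by a fixed amount of lysate. If we guess that native oxygenase is 5 to 10% of that 3.3 mg, those partners normally serve about 0.17 to 0.33 mg.

The inactivated oxygenase may still compete for them, so a modest excess should help. A large excess could saturate them, hiding activity lost on ice. It might even lower the total rate by spreading coupling protein and electrons over so many oxygenase molecules that few get both. Without a pilot, we can't exclude that at 1.5 mg.

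Going too low risks losing the signal instead. Assuming 3 nmol/min/mg, 0.1 mg consumes only 0.1 × 3 × 15 = 4.5 nmol, whereas 0.4 mg consumes 0.4 × 3 × 15 = 18 nmol. Gas holds about 40,000 nmol/mL, so a 10 mL headspace would contain 10 × 40,000 × 0.0002 = 80 nmol of isoprene. The larger dose removes 18/80, or roughly 23%, which should give a clear slope over six readings without exhausting the substrate.

Let's use 0.4 mg per vial at every time point, which is 0.4/40 = 0.010 mL of stock. I expect a measurable starting rate that falls as the enzyme decays, though I'm only moderately confident because the lysate's capacity is estimated. We should keep the headspace near 10 mL or less, and thaw an identical lysate aliquot for each time point so that ageing partners don't masquerade as oxygenase decay.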